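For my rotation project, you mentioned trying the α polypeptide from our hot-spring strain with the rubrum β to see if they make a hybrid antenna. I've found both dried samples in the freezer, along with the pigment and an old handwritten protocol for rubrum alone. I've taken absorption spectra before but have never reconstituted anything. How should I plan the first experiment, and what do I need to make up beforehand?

Start by getting rubrum alone to work, so that you know your reagents and technique are sound. Check whether we have rubrum α too. If not, its β alone forms an 820 nm complex you can practice on.

Make these up beforehand:

- Prepare 100 mL of 50 mM Tris, pH 8.5 (435 mg base and 221 mg hydrochloride), with no added salt. The usual phosphate buffer's higher ionic strength may suppress a weak hybrid even when rubrum works.
- Make 5 mL of 4.5% (w/v) octyl glucoside in the Tris buffer.
- On the day, dissolve a little bacteriochlorophyll in acetone and keep it cold and dark. An A770 of 0.7 is about 10 µM, and you want a stock near 0.5 mM.

Apart from the buffer, follow the handwritten protocol where it differs, but typically you dissolve 2 nmol of each polypeptide (about 12 µg) together in 150 µL of detergent stock. Dilute with buffer to 0.9% detergent, add 4 nmol pigment, then dilute stepwise to 0.6%, scanning from 700 to 1000 nm in dim light. Refrigerate overnight and rescan. Free pigment absorbs near 777 nm, subunits near 820, and assembled antenna around 870 or beyond.

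Next, run the hybrid beside each polypeptide alone with pigment, plus pigment only. Look for a long-wavelength band that needs both partners, since 820 nm alone could just be β. If little forms, try 5 mM CaCl₂, since some hot-spring antennas bind calcium.

If the α won't dissolve, take it up in hexafluoroisopropanol in the hood and dry it to a thin film first. That's also the easiest way to aliquot both samples.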